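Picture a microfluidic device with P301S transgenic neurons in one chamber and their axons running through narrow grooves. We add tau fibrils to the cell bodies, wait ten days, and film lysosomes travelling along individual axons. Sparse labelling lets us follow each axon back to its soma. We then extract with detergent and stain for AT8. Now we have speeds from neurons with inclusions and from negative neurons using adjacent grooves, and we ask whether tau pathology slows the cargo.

The adjacent axon looks like a perfect control, but its neuron met the seeds too. It may have held diffuse or punctate phospho-tau that our detergent removed. When a fraction f of controls is equally impaired, the observed difference is (1 − f) times the real one. Impair three quarters of them, and only a quarter of the effect remains visible.

Evidence for this hidden staining is slim, and results differ among labs, so your first step is a pilot. Fix seeded and unseeded devices in 4% paraformaldehyde with no detergent. Then permeabilise and stain for AT8 and a neuronal marker. If few neurons are negative, seed less or wait less.

Second, film four conditions: mutant and wild-type neurons, each seeded and unseeded.

Third, let the pilot choose your stain. If AT8 separated the cultures, leave filmed devices unextracted and confirm insoluble aggregates in extracted sisters. If AT8 was high everywhere, as it can be with viral overexpression, call inclusions blind with MC1, pFTAA or extraction, and omit the fifth and sixth steps.

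Fourth, image cell bodies and processes at a sensitive exposure and a lower one, both held constant across conditions.

Fifth, set limits for somatic brightness, neuritic brightness and puncta density from identically treated unseeded mutant neurons. Try their 95th to 99th percentiles, remembering that these are not validated cutoffs.

Sixth, with speeds concealed, sort neurons into those with dense inclusions, those with early pathology above baseline, and those apparently unaffected everywhere you can trace, including the filmed axon.

Seventh, compare classes within devices and, if the pilot worked, plot speed against AT8 burden.

Finally, vary your cutoffs and ask whether negative neighbours match unseeded mutant neurons. Slower transport could mean unseen pathology or network effects. If too few negative neighbours remain, unseeded devices become your reference, but they cannot establish cell autonomy.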